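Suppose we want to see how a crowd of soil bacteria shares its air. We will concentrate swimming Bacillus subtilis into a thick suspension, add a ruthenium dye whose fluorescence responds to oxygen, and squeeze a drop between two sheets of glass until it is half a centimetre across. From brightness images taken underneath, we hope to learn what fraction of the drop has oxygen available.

Each pixel records light that the dye emitted and that then reached the camera. Oxygen quenches the emission, so our calibration treats any loss of light as a gain in oxygen.

Now, in crowded E. coli drops with Ru(dpp), the outer cells use up the oxygen, the inner ones halt and accumulate, and the middle goes dim. Read naively, the most starved region looks supplied. Scattering from sedimented cells is the chief suspect, though leaving those pixels out works regardless of the culprit.

Will Bacillus do this too? It might, so we test our own setup. We seal two thoroughly deoxygenated dye samples, one with no cells and one with settled cells as dense as those in the middle, and ask whether both convert to zero.

We also pair every fluorescence frame with bright-field and draw around any packed region that has stopped swimming. Unless both controls pass, we count that region as anoxic by inference, and obtain our oxygenated area from intensities in the swimming border alone.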